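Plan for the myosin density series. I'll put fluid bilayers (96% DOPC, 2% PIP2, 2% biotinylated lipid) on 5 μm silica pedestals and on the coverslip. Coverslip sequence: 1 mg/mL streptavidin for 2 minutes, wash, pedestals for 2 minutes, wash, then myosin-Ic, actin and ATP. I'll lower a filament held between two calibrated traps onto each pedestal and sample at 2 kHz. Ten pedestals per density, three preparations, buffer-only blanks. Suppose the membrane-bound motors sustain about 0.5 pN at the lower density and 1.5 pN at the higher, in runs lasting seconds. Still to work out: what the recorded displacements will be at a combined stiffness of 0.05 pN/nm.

Let's start with what we measure, which is bead position relative to the traps. Once the dumbbell settles, its displacement is the force on the filament divided by the combined stiffness. We then ask what differs between calibration, blanks and motor runs.

One difference is that motors push back on the pedestal, while blanks leave it unloaded. Its anchors sit in fluid bilayers, so it could creep, and subtracting a blank wouldn't cancel that. However, 2% biotinylated lipid under a 5 μm sphere should give roughly hundreds of crowded streptavidin bridges, probably many more than the motors reaching one filament. We therefore expect most slip at the motors' own lipid anchors. More importantly, pedestal motion doesn't add directly to bead position. It acts only by changing the force on the filament. Creep approaching the motors' gliding speed would lower that force, especially at high density, but any force actually sustained still gives the same displacement. Tracking a few pedestals during runs would tell us whether creep limits the force.

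Another difference is that we may calibrate farther from the surface than we measure. Nearby surfaces raise drag, which slows the response but leaves the trap stiffness essentially unchanged. Provided calibration uses the right drag for its height, a settling time of roughly a millisecond is irrelevant to runs lasting seconds. Likewise, compliance in the bead-actin links delays loading without changing the final force balance.

So we expect 0.5/0.05 = 10 nm at the lower density and 1.5/0.05 = 30 nm at the higher, with blanks centered on zero. Thermal motion will be about 9 nm root mean square, so the smaller shift will look noisy at 2 kHz. Averaging over 100 ms cuts that to roughly 1 nm, leaving both shifts, and their threefold difference, clearly resolved.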